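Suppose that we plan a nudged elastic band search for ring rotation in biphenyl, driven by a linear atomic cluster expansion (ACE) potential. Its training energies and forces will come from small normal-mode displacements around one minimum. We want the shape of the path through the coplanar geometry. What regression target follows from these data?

Every training geometry lies near one minimum, so the path extrapolates. Write E = Σ_Z N_Z ε_Z + Σ_k c_k B_k, with atom counts N_Z, one-body energies ε_Z and interaction functions B_k. Separating all atoms removes the second sum, so ε_Z should equal the isolated-atom energy. Mean-referencing abandons this limit, slightly lowering test error, and produces a false drop along azobenzene's torsion. Atomic references help there, for reasons this algebra doesn't establish. For biphenyl, start by fixing ε_Z to those energies, fit forces and uncentered E − Σ_Z N_Z ε_Z together, and check about ten path geometries against DFT.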